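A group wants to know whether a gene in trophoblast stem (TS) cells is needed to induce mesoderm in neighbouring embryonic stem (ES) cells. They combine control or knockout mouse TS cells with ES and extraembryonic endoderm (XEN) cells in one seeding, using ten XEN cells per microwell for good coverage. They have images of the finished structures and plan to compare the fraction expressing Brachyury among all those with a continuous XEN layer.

The comparison assumes that TS sits against ES, so begin with how that contact forms.

The measured fraction is f = c × a + (1 − c) × b. Here c is the fraction with ES–TS contact, a is the induction rate with contact and b is the rate without it. The question concerns a, but a change in c can mimic or hide a signalling defect.

Seeding affects c because XEN adheres to ES more strongly than TS does. Five or so XEN cells cannot cover the ES cluster during sorting, which lets TS attach. Ten may seal it off. Cells become much less mobile after a day, so exclusion tends to persist. These structures still have a continuous XEN layer and would pass the proposed filter.

1. Compare contact angles in ES–XEN, ES–TS and TS–XEN doublets after one hour, including both TS genotypes. Larger angles suggest stronger adhesion.
2. If XEN–ES outranks ES–TS, limit XEN. This matters most. Start with five or six ES, twelve to sixteen TS and four or five XEN cells.
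3. Titrate XEN up to ten with the other numbers fixed. Support for this dose effect is mainly from images, and labs report mixed results, so check that contact really declines.
4. Stain all three lineages on days 1 and 3. Early partial coverage of ES is normal, while early enclosure warns of excess XEN.
5. Choose a dose that preserves contact and coats both compartments by day 3. Use it for both genotypes, and titrate again if ES number or cell size changes.
6. Report c for each genotype, then compare Brachyury among correctly assembled structures. Interpret that subset cautiously if the knockout also affects assembly.

Seed generously in terms of microwells. Random loading gives mixed outcomes, and only about one wild-type structure in seven may assemble correctly.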